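Does the same recipe guarantee the same material? Take a light-cured gelatin gel. Cast it, and it is firm. Print it among tiny supporting particles, and it is far softer, probably because embedded particles melt out. Estimates based on castings miss most of that change, because they carry the casting's structure along as an unstated assumption.

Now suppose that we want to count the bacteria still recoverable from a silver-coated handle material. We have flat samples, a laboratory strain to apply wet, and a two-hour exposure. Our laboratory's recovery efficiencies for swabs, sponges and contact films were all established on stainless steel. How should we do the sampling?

Once again, our numbers describe one material and our question concerns another, so they will hide whatever the change of material does. Steel is our casting, silver our print, and the unstated assumption is that cells come off equally robust. If silver leaves them fragile, we will overestimate recovery and undercount survivors.

For silver, that is only a suspicion. We know that on copper, direct contact can yield 100–1,000 times more colonies than swabbing, while steel shows almost no gap. Probably the injured cells recover on gel but die during swabbing and elution. So we should test both methods on separate, equal areas of silver and steel, matching timing, medium and incubation. A similar effect should show up as a larger contact-to-swab ratio on silver. If it does, we use contact films for our count and discard the steel efficiencies.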